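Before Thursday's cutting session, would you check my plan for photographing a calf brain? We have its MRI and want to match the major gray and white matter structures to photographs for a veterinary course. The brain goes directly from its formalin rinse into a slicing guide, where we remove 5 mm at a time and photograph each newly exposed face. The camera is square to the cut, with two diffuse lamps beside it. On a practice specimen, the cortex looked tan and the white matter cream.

A rushed series could get scale and orientation wrong, because the cut face recedes as you remove slices and left and right are easily confused. Your lighting plan itself is sound.

Buried anatomy becomes troublesome when tissue is embedded in translucent paraffin, so that a photograph includes structures many sections below the surface. That calls for an oblique camera, a polarizer and illumination slightly displaced from Brewster's angle. Your brain comes straight from its rinse and contains no wax. Its cut surface is effectively opaque for gross anatomy at 5 mm spacing, and its natural color already separates the tissues.

Go ahead with the camera square to the specimen. Advance each face to the same plane, blot it to reduce glare, and include a ruler level with the cut, a slice number and a side marker. Hold the exposure and color settings constant. Afterward, reslice the MRI to your cutting orientation and pair the images using the ventricles, corpus callosum and caudate nucleus as landmarks.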